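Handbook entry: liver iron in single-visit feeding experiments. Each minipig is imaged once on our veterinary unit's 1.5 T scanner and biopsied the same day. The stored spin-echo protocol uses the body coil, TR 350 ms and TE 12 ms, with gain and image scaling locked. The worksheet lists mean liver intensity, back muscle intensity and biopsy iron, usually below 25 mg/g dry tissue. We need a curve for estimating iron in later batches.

1. Use mean liver intensity, S, undivided. Locked settings leave little scaling to cancel, while dividing by muscle imports its scatter, especially at short TR and iron below about 34 mg/g.
2. Fit ln(biopsy iron) = a + b × S and report exp(a + b × S), because log iron falls roughly linearly with signal.
3. Fit liver/muscle likewise, since the evidence is limited. Adopt it only if residual scatter shrinks; expect a slight benefit only around TR 1200 ms.
4. Scan a phantom regularly, because drift or changed settings invalidate the curve.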